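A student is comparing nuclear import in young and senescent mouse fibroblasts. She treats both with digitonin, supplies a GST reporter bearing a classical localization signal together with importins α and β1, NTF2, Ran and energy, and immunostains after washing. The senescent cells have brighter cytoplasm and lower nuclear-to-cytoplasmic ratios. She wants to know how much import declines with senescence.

**1. What should she change first?**

She should repeat the assay with 0.01% Triton X-100 in the transport mix for 60 minutes at room temperature. Reporter can bind cytoplasmic remnants, and senescent cells may retain more of it. Twice the cytoplasmic signal halves the ratio without any decline in import. Trace detergent suppresses this binding.

**2. Would 0.1% BSA be a wiser choice?**

No, because that amount cannot be assumed to block sufficiently. The fallback is 1% BSA, which may be slightly less effective than Triton. Although 0.25% Triton opens nuclei, 0.01% can preserve both antibody exclusion and cargo accumulation. She should reduce or replace it if she finds leakage.

**3. How can she trust it in these fibroblasts?**

Evidence across cell types is lacking, so she must validate both populations. After incubation, PARP antibody applied without further permeabilization should stain only the 0.25% controls. A reporter-sized dextran should remain outside nuclei, and uptake should need receptors and energy. She should image at least 30 cells each with Triton, 1% BSA and no blocker at identical settings, then choose the lowest background among intact preparations.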